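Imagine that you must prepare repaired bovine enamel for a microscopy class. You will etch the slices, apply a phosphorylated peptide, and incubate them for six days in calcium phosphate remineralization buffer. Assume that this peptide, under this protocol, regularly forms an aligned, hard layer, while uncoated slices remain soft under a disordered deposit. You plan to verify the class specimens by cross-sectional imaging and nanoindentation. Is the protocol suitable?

**1. When can a remineralization buffer give a misleading verdict?**

It misleads when a coating capable of ordered repair leaves only disordered mineral in it. This happens with two related peptides on etched bovine enamel after three days, although both work in artificial saliva. The cause is undetermined. For that reason, an untried coating is best judged against controls after six days in artificial saliva at 37 °C, changed daily.

**2. Which detail shows whether that concern applies to the class specimens?**

This particular peptide already builds an aligned, hard layer in this buffer, and uncoated slices do not. The medium plainly reveals the coating's effect, so there is no false negative to correct. That conclusion holds whatever makes the buffer fail with the other peptides, though it does not validate the buffer for a different coating.

**3. What should you do?**

Keep the uncoated controls, and verify structure and hardness against etched-only enamel as usual. There is no need to add a saliva group. Prepare the specimens in the buffer as planned.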